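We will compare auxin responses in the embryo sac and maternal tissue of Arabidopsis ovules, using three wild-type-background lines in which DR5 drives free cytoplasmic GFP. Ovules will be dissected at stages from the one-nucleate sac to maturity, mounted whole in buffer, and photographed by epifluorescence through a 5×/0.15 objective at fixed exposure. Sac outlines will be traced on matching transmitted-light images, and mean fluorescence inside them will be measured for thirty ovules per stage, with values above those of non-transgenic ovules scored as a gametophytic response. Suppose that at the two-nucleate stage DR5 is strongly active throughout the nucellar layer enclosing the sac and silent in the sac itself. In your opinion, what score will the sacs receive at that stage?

The score depends on whether light collected inside the outline actually comes from the sac. At the two-nucleate stage, the sac is roughly 10–15 µm across, enclosed by nucellar cells roughly 5 µm thick. The depth of field at NA 0.15, estimated as wavelength times refractive index divided by NA squared, is about 25–30 µm. The nucellus above and below is therefore in focus together with the sac, and widefield imaging would collect its light even if it were not.

Lateral resolution, around 2 µm, is adequate for tracing, but tracing cannot exclude overlying cells. A line of sight through the sac crosses roughly 10 µm of fluorescent nucellus, compared with perhaps 15–25 µm along the flanks. The silent sac could thus appear about half as bright as its rim, or more after scattering. Non-transgenic ovules account only for autofluorescence, which strong DR5 expression should comfortably exceed.

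The sacs will be scored as positive, falsely indicating a gametophytic auxin response in all three lines. Separating the tissues requires confocal sections about 1–2 µm thick through a high-NA objective, ideally with a nuclear-localised DR5 reporter so that signal can be assigned to individual sac or nucellar nuclei.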